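Tether twice as many vesicles to a vibrating quartz sensor, and they seem about a tenth less able to dissipate energy. The vesicles are unchanged. Energy loss is being divided by frequency shift, which grows faster as particles accumulate. In general, a reference that behaves unexpectedly can create an apparent difference in the sample.

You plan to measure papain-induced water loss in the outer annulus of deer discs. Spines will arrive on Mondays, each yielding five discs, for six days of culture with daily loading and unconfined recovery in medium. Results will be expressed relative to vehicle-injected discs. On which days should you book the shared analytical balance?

The schedule depends on whether the reference stays put, because unmeasured drift gets attributed to treatment. The cases share reasoning, though no mechanism.

| Part | Sensor | Discs |
|---|---|---|
| Signal | Energy loss | Treated water content |
| Reference | Frequency shift | Vehicle water content |
| Disturbance | Outgrows the signal | May rise in culture |
| False reading | Less dissipative | Dehydrated |

In cattle, cultured control outer annulus can swell, leaving papain-treated tissue apparently dry though close to native. Results differ between laboratories, so check this in deer. By harvest, it will be too late to obtain fresh tissue from those animals.

Book Monday as well as Sunday. On Monday, randomize each spine's discs to day 0, vehicle and papain, wash consistently, and immediately weigh about 50 mg of day 0 outer annulus. On Sunday, weigh both cultured groups. Reserve further slots for dry weights, and compare each group with day 0.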